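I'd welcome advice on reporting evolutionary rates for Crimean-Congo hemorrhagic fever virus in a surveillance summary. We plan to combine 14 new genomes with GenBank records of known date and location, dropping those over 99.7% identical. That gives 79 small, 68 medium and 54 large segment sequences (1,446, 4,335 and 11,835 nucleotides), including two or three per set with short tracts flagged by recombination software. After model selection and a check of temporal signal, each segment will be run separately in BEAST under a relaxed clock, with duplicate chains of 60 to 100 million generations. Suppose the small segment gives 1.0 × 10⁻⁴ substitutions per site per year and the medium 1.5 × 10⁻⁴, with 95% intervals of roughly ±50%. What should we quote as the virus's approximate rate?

Let's put the two intervals side by side. The small segment spans roughly 0.5 to 1.5 × 10⁻⁴ substitutions per site per year, and the medium roughly 0.75 to 2.25 × 10⁻⁴. They overlap broadly, so we have agreement on magnitude without good evidence that one is faster. Running the segments separately also keeps reassortment from forcing different histories onto one tree.

Now we should consider the flagged recombinants. A tract with different ancestry can lengthen a branch or misplace a sequence, and so distort the clock. But we have only two or three sequences among 54 to 79, each affected over a short stretch. To change an approximate answer, they would need to shift the overall rate by something like 50% or more. That is unlikely when nearly all the alignment is unaffected and a relaxed clock can accommodate a few odd branches. We could mask the tracts, but should expect little movement.

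What about dropping near-identical sequences? The cutoff corresponds to about four differences in the small segment and thirteen in the medium, so we lose some information about recent change and could nudge the estimate. However, we mostly remove redundant sampling from a very diverse virus. Provided the retained sequences pass the planned temporal check, there is little reason to expect a different order of magnitude.

So we can quote a long-term rate on the order of 10⁻⁴ substitutions per site per year, with point estimates of about 1 to 1.5 × 10⁻⁴. In the summary, we should give 1.0 × 10⁻⁴ for the small segment and 1.5 × 10⁻⁴ for the medium, each with its 95% interval, and list the large segment separately once its estimate is available. A brief methods note can record the identity filter and the flagged sequences.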